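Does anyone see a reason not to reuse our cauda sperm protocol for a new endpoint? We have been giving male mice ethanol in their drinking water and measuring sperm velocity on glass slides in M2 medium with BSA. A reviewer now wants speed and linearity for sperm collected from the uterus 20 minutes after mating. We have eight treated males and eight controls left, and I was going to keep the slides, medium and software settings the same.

Your new samples are ejaculated, which means BSA will no longer keep them off the glass. Expect most to stick by their heads while still beating, lowering measured speed and linearity. Any effect of ethanol on adhesion could then resemble a motility effect.

Try drying a film of 0.5–1% agarose onto both slide and coverslip. It is not guaranteed to work, so compare coated and plain chambers using a fresh uterine sample, since cauda sperm rarely stick to either. Start measuring once attachment is around 10% or lower and beating remains normal.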